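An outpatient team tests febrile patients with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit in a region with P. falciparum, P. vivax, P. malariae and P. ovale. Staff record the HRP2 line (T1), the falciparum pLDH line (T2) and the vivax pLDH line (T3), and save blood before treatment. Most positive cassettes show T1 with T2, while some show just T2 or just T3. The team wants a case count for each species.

Question 1. How should a cassette showing just T2 be counted, and why?

Answer. Count it as "malaria positive, species unresolved", within total malaria but outside falciparum, even in preliminary tables. The line's label misleads, because T2 alone appears to be how most malariae and ovale infections read on this kit.

Question 2. If falciparum dominates locally, is it still the likeliest cause of that pattern?

Answer. It may well not be, since falciparum usually triggers T1 too. Estimate its share as dF / (dF + 0.86M + 0.8O), where F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. Suppose F is 500, M is 40, O is 20 and d is 0.03. The share is 15 / 65.4, or under a quarter.

Question 3. How can the team settle the counts?

Answer. It should run four-species PCR on the saved blood and tabulate line patterns for each species separately. Other laboratories' results are inconsistent, and the ovale evidence is especially thin, so local rates should replace 0.86 and 0.8.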